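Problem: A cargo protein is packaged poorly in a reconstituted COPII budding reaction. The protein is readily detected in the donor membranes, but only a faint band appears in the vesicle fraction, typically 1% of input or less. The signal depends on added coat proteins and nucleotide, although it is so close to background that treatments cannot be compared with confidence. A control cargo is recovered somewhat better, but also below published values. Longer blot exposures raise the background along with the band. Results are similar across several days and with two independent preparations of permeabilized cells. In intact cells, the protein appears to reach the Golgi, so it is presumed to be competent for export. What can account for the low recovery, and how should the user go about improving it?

Since the control cargo is also low, the likeliest problem is a weak budding reaction overall. Two membrane preparations behaving alike point to a shared reagent or step.

1. The coat or nucleotide may be underactive. Use fresh aliquots, starting near 10 to 20 µg/mL each of Sar1, Sec23/24 and Sec13/31, with 0.2 mM GTP and an ATP regenerating system, for 30 to 60 minutes at 30 °C. Titrate upward.
2. Vesicles may be lost during collection. Remove donors at about 14,000 g, pellet vesicles at 100,000 g in low-binding tubes, and dissolve the invisible pellet directly in sample buffer.
3. Your cargo may need another Sec24 paralog or a cytosolic factor. Try other paralogs or supplement with cytosol.
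4. Much of the input may be misfolded or already beyond the ER. Check Endo H sensitivity if it is glycosylated, and try shorter, lower expression.

First, compare purified coat with proven cytosol at about 4 mg/mL on the same membranes, blotting for Sec22b or ERGIC-53, an ER resident, and your cargo. Rescue of both cargoes implicates the coat, no rescue suggests membranes or handling, and rescue of the control alone indicates a cargo-specific limit. Acetate buffers normally support budding, but if these fixes fail and your cargo uses the Sec24 B site, try chloride at equal ionic strength, since acetate may compete with export signals there.

If recovery stays near 1%, which can be normal for some cargoes, scale up threefold and float the vesicles to reduce background, or pulse-label to follow only newly made protein.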